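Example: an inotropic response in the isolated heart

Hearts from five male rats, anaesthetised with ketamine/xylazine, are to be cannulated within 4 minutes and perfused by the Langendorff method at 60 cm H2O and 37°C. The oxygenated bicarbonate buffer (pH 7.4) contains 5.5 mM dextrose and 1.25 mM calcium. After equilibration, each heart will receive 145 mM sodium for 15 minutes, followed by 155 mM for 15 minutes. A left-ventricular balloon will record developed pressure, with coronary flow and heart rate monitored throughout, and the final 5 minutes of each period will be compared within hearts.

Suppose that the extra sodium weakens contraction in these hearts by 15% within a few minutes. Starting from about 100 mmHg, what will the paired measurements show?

My first thought is that the higher sodium always comes second, so any deterioration of the preparation will add to its effect. How much could that be? A stable buffer-perfused rat heart loses roughly 5 to 10% of its developed pressure per hour. My measurement windows are only 15 minutes apart, so I would expect about 1 to 3 mmHg of drift. To imitate the whole effect, these hearts would have to fail several times faster, which should already be evident during the baseline period.

I also wonder whether changes in rate or coronary flow could obscure the response, since the hearts are unpaced and perfused at constant pressure. But 10 mM extra sodium is a modest change, anaesthetic effects should largely wash out during equilibration, and both variables are being recorded. I see no reason for a shift large enough to cancel 15%. The direction also makes sense, because a steeper sodium gradient favours calcium removal through the sodium–calcium exchanger. With an onset of a few minutes, the response should be established well before the final five-minute window.

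I therefore expect developed pressure to fall from about 100 mmHg at 145 mM to about 85 mmHg at 155 mM, a paired decrease of roughly 15 mmHg, perhaps a couple more with drift. The five hearts should generally move in the same direction. Returning to 145 mM afterwards would confirm reversibility, but the planned comparison should show the effect as it stands.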